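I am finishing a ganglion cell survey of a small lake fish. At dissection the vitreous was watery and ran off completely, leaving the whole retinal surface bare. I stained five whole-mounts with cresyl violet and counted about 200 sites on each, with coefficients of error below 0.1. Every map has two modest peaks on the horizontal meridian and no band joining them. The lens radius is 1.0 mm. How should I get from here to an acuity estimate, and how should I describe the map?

Describe it as having two areas of raised density, and calculate acuity in the standard way. Low, disconnected peaks can mislead when thick vitreous stays stuck over the meridian and stops the underlying cells from taking up stain. Yours drained away and left nothing covering the cells, so that explanation does not apply, and the pattern is consistent across your retinas. The slides you have will do.

Resample both peaks at half your original grid size, and call the highest density D, in cells/mm². If displaced amacrine cells could not be told apart, leave them in the counts and mention that in your methods.

Your focal length is 2.55 times the lens radius, or 2.55 mm. A millimetre of retina therefore covers arctan(1/2.55), which is about 21.4 degrees. Divide √D by twice that angle, so that acuity is √D/42.8 cycles/degree. Work this out for each fish and give the mean and spread. Present it as an anatomical estimate, which behavioural performance will probably fall below, and compare it with relatives of similar body size.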